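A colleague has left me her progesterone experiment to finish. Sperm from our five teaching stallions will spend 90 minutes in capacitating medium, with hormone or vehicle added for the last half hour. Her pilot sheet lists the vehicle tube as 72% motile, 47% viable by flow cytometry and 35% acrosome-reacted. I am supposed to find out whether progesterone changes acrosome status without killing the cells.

Normally I would stain live cells and gate singlets, but here that would throw away the healthiest sperm. Capacitating medium makes active cells cling together, so the singlets are enriched for dead cells, many with lost acrosomes. Her sheet already shows the symptom: 47 minus 72 is minus 25, and dead sperm don't swim. That 35% is probably inflated too.

I can't just break the clusters apart while they're alive, because I'd damage the membranes I'm measuring. So, after reading motility, I'll give diluted sperm half an hour with amine-reactive viability dye, then 2% paraformaldehyde. Within six hours I'll wash them, apply 1% Triton X-100 for ten minutes, and wash into Accumax. Ten minutes of FITC-PSA and a final Accumax dilution will make them ready to run. Cells dim in both channels are my live reacted population.

The procedure hasn't been widely tested, so my vehicle tubes must earn my trust. If integrity still trails motility by much over four points, I'll look for surviving clusters before interpreting any hormone effect.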